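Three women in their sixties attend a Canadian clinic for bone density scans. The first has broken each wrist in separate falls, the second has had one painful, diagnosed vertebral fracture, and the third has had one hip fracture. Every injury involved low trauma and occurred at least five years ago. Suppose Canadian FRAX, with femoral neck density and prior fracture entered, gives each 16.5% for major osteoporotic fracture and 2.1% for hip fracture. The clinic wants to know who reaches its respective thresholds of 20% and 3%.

Scale the probabilities by fracture history before comparing them with either threshold.

**1. Which women cross a threshold?**

The first crosses both. Two or more fractures call for multiplying major risk by 1.3 and hip risk by 1.7, giving about 21.5% and 3.6%. One clinical vertebral fracture calls for only the 1.3, so the second has 21.5% and 2.1%. A lone hip fracture takes no multiplier, leaving the third below both, although that fracture can itself justify treatment.

**2. Why was entering prior fracture insufficient?**

That answer conveys neither location nor count, and both matter years later, even with density known. Any two distinct clinical low-trauma fractures count as multiple, except those of the skull, neck, hands, ankles or feet. Having both vertebral and multiple fractures earns 1.3 only once.

**3. How far can this rule be trusted?**

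It covers Canadian FRAX with density, from age 40, when all fractures are over two years old. It has only internal validation, chiefly in women, so retain the unadjusted values and check against local outcomes where possible.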